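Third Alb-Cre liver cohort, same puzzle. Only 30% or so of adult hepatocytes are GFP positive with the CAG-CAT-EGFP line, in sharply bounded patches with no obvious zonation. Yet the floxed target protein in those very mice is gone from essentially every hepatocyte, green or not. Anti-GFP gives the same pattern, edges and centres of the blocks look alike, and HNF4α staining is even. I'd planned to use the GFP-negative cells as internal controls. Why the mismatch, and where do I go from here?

This is most likely variegated silencing of the randomly integrated reporter, inherited clonally to give sharp patches. Silencing varies by line and tissue, so confirm it in your livers. Cre has clearly worked, so your GFP-negative cells are knockouts and cannot be controls.

1. Sort or microdissect GFP-negative hepatocytes and PCR both loci. An excised CAT cassette confirms failed expression, while a retained one alongside a deleted target means the reporter recombines poorly, which silencing can also cause.
2. Use Cre-negative floxed littermates as controls, plus some Alb-Cre-only mice. Your existing cohorts remain usable as hepatocyte-wide knockouts.
3. If you still need a reporter, switch to Rosa26 Ai14 or mTmG. Check adult labelling with Alb-Cre itself, since a reporter that recombines in early embryos may resist later.
4. For internal controls, give Cre-negative floxed mice low-dose AAV8-TBG-Cre, piloting roughly 1 to 30 billion genome copies each. Identify deleted cells by staining for the target, since reporter and target can disagree at low doses.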